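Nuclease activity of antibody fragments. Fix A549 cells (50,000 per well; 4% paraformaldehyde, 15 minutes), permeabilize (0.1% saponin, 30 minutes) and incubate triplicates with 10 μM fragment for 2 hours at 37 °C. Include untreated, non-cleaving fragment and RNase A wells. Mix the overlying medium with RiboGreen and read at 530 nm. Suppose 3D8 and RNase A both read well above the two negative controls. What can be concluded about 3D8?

The obvious reading is that 3D8 cuts nucleic acid in the fixed cells, releasing pieces small enough to diffuse into the medium. RNase A shows that digestion produces a signal in this format, and the non-cleaving fragment shows that simply adding an antibody fragment does not.

RiboGreen also fluoresces with DNA, so could escaping DNA account for the result? Spontaneous leakage would have to be greater in the 3D8 wells, yet all wells received the same fixation, saponin and incubation, so that background is already in the negative controls. Extra DNA would have to be cut loose by 3D8 itself. This is possible, since 3D8 can cleave DNA as well as RNA, but it would still be nuclease activity. It is also likely to be the smaller contribution. These cells hold roughly two or three times as much RNA as DNA, mostly in the cytoplasm that saponin opens up, whereas genomic DNA is crosslinked into chromatin behind a nuclear envelope that saponin permeabilizes poorly. The dye's response to DNA would matter for assigning an exact amount of RNA or claiming that 3D8 cuts only RNA, and this comparison requires neither.

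The straightforward reading holds. The 3D8 fragment is an active nuclease on cellular substrates in fixed, permeabilized A549 cells, and the material it releases is most likely mainly RNA.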